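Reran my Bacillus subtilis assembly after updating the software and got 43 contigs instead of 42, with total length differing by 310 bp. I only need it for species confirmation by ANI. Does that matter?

No, that doesn't matter. A 310 bp difference is less than 0.01% of a 4.2 Mb genome, and gaining a contig is normal between software versions. Use the new assembly, note the version, and run FastANI or skani against the B. subtilis type strain. An ANI above about 95 to 96%, with most of the genome aligned, confirms the species.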